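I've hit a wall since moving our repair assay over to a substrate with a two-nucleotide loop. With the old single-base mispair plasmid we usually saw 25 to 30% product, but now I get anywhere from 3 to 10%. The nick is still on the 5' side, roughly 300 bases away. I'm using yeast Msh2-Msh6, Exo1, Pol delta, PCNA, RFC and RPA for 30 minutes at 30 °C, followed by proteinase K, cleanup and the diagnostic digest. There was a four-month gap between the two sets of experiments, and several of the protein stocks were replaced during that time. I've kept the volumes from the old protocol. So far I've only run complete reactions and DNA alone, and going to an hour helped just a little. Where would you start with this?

I'd start with the replacement protein stocks, since the same volumes may now deliver quite different amounts of active enzyme. Run the old mispair and new loop substrates side by side with today's proteins. If both are poor, suspect the reagents. If only the loop is poor, suspect the substrate.

For the proteins, compare concentrations on a Coomassie gel with BSA standards and restore the original molar amounts. Swap in any surviving old aliquots individually. Otherwise, titrate Exo1 first, at one-third, one and three times the current amount, then Pol delta. Judge Exo1 activity against a reaction lacking only Exo1. Leaving out Msh2-Msh6 too can inflate that baseline, because it suppresses the product Pol delta makes by strand displacement. Use fresh ATP and dNTPs, and check the salt contributed by the stocks.

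Next comes substrate quality. Confirm that nicking is complete and on the intended strand, and that a homoduplex with the repaired sequence cuts fully after your cleanup. Repurify if it doesn't, as carryover could also explain the scatter.

Weaker recognition is less likely because Msh2-Msh6 normally handles two-nucleotide loops, though sequence context matters. If a good loop preparation still lags, try two to three times more Msh2-Msh6, or Msh2-Msh3.

If the cause remains unclear, omit Pol delta and digest at a site between the nick and loop. Gapped DNA resists cutting, so resistance that depends on Msh2-Msh6 shows that excision works and points to resynthesis. Make a master mix, since pipetting tiny Exo1 volumes adds variability.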